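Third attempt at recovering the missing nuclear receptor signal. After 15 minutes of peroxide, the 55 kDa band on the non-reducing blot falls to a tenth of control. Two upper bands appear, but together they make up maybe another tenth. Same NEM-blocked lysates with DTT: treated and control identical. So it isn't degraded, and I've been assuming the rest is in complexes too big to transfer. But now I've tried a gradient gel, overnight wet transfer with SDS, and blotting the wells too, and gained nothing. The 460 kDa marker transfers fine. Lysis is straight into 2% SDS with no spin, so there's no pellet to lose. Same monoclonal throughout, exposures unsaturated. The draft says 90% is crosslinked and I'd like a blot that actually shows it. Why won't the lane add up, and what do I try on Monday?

My best bet is that much of the missing receptor is still at 55 kDa, in an oxidised form your monoclonal binds poorly. An internal disulfide or small adduct near the epitope could hide it even in SDS. Adding DTT to the lysate both unmasks monomer and releases complexes, so that recovery can't tell you where the protein ran. Your transfer tests make size unlikely, though the upper bands could be underdetected too.

The runner-up is crosslinking to many partners, spreading the signal into a smear that disappears with background subtraction. Integrate whole lanes on your existing images to check.

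On Monday, separate first and reduce afterwards, on a diagonal gel:

- Run control and treated lysates in replicate non-reducing lanes, with ladder mixed in to mark the diagonal. Blot one set as usual for reference.
- Cut out another set and soak in sample buffer with 500 mM DTT at 65 °C for 15 minutes. Unmasking may need this much, so titrate until recovery plateaus. Lay each strip across a second gel, overlay with reducing buffer, run and blot.
- Probe a third with an antibody against a distant region, or a polyclonal, if you can borrow one.

Monomer stays on the diagonal (D), while receptor released from complexes drops below it to 55 kDa (C). A horizontal streak points to many different complexes. Using unsaturated signals on a common scale, the crosslinked fraction is roughly C/(C + D). A strong D despite the faint ordinary band supports hidden monomer, while a dominant C gives you your crosslinking blot. Reprobe for peroxiredoxin 1, whose dimer should drop below the diagonal.

For a quicker look, soak a whole gel in DTT in running buffer for 20 to 30 minutes, rinse in transfer buffer and see which bands strengthen, though a negative could just mean incomplete reduction. Meanwhile, look up the epitope, since one in the cysteine-rich DNA-binding domain would fit masking well.

Take the 90% out of the draft for now, because it measures lost antibody signal, and complexes may be a minority. What you can say is that peroxide causes a roughly 90%, DTT-reversible loss of monomer immunoreactivity, with the appearance of higher molecular weight species.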